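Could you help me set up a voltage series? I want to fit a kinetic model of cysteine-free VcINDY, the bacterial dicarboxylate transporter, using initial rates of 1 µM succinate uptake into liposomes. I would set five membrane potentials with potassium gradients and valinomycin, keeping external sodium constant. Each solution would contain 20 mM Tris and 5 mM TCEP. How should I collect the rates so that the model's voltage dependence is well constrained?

Take the TCEP out of your solutions before collecting any rates. At 5 mM, this reducing agent shuts down succinate uptake by cysteine-free VcINDY in liposomes, so you would be fitting your model to background. If you want a reductant, use 0.5 mM TCEP or 0.5 to 5 mM β-mercaptoethanol, which leave transport fully intact. Either can boost uptake, so hold the dose constant across potentials. Confirm that the finished solutions share one pH, measure early time points at each voltage, subtract protein-free counts, and fit the model to those slopes.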